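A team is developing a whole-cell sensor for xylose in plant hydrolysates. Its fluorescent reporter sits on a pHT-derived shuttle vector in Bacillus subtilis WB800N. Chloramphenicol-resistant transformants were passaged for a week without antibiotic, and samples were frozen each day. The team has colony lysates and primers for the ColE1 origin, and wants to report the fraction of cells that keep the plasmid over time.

Most people would divide the number of PCR-positive colonies by the number tested. To see why that fails, let p be the fraction carrying free plasmid and b the chance that a colony without it still amplifies. With efficient PCR, the positive fraction is p + (1 − p)b. It equals p in general only when b is zero.

In WB800N, b should be close to one. Its chromosome contains a pBR322-derived plasmid, including the ColE1 origin, bla, part of tetA and cat split by neo. The expression then approaches one regardless of retention.

Counting resistant colonies does not fully solve this. Incoming vector can recombine with those sequences, leaving a chromosomal marker and sometimes the reporter too. Such a founder would look very stable without having maintained free plasmid at all.

We therefore need either a host in which b is zero, preferably by rebuilding in KO7, or a test that responds to free plasmid. For the existing samples, do the following.

1. Streak out the founders first, then the later samples. Process plain WB800N throughout.
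2. Screen colonies across a vector-reporter junction, which establishes presence but not location.
3. Patch onto neomycin. Sensitivity points to replacement of the interrupted cat, but resistance cannot rule out integration.
4. Prepare plasmid DNA after 30 minutes at 37 °C in 1 mg/mL lysozyme.
5. Run it uncut and digested next to the starting vector. Score a colony positive only for free plasmid with the entire expected pattern, neither being present in the host.
6. For faint preparations, recover plasmids in E. coli and digest several. Flag these calls as weaker, because excised circles can occasionally transform.
7. Keep only lineages with passing founders, and estimate p as passing colonies divided by all colonies sampled from nonselective plates.

Passing cells might also hold an integrated copy. Chromosome-vector junction PCR can address that if needed.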